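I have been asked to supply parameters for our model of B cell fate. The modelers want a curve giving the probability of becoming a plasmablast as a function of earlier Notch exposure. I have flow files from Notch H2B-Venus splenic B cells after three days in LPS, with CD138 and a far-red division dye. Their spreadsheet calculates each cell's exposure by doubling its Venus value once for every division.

The whole curve rests on that exposure column, and I cannot trust it. At equal division number, cells with more CD138 are more often Venus-low. Doubling backward would assign plasmablasts low exposure, and the model could conclude that Notch prevents differentiation. Even true starting brightness would mislead me, since about half of marginal zone cells are dim despite high Hes1 and seem the readier to differentiate.

I will first plot the Venus-low fraction across CD138 bins within each dye peak, to see how large the association is here.

Then I need founders of known identity. I will sort follicular cells, split marginal zone cells at their Venus valley, measure Hes1 and Dtx1, and culture each group separately. I will compare background-subtracted Venus with F0/2^n, the starting signal halved n times, wherever that prediction exceeds background. A shortfall suggests extra loss, which remains unproven, and an excess suggests new synthesis.

The modelers will get plasmablast frequencies by founder group, labeled as associations. Hes1 has other regulators, so I cannot substitute it as an exact Notch dose.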